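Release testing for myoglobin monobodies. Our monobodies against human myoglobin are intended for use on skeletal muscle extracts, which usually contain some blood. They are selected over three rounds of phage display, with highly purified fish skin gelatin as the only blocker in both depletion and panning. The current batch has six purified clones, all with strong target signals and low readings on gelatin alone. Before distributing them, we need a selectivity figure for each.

Clones from a depleted library can still bind a relative of the target that was present in the blocker, so any such relative normally heads the control panel. Purified gelatin, however, is denatured collagen and is unrelated to the globins. This batch therefore needs only the routine tests, chosen according to the intended samples.

1. Use human haemoglobin as the main comparator, because it shares myoglobin's fold and enters the extracts with blood.
2. Titrate each clone against both globins in the same orientation, because changing the format can change apparent affinity. For micromolar binders, begin with twofold steps from about 0.08 to 10 µM.
3. Test gelatin at the top binder concentration, because binding to an unrelated protein met during selection suggests stickiness.
4. Put the parent monobody through the same measurements, because this shows whether binding was acquired.
5. Fit both titrations with one model and record Kd(haemoglobin)/Kd(myoglobin). Hold back clones with ratios near one, because they do not distinguish the two proteins.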